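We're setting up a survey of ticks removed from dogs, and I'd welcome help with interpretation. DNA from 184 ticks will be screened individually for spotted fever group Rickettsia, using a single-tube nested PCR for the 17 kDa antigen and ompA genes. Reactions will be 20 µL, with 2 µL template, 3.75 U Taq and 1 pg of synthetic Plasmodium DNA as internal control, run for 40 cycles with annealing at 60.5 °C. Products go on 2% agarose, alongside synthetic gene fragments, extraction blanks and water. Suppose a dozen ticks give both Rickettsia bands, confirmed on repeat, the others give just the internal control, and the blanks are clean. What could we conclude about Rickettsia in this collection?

Nested PCR was designed to recover scarce targets from abundant host DNA, conventionally with fresh reagents in a second round. A single-tube version relies on the primer sets and internal control sharing reagents without suppressing the target. Competition could therefore hide an infection near the detection limit, particularly since 1 pg of a short synthetic control is roughly millions of copies. To change the survey materially, however, many infected ticks would have to carry only a few copies per 2 µL. Spotted fever group rickettsiae multiply within ticks and commonly reach thousands to millions per tick, leaving tens to many thousands per reaction from a typical extract, and 3.75 U of Taq is generous. The pattern is also reassuring: marginal samples tend to give one band or fail on repeat, whereas these give both bands reproducibly or neither.

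The method also assumes reasonably clean DNA, while ticks taken from dogs may contain blood and its inhibitors. Amplification of the internal control in every negative excludes gross inhibition, although such an abundant control could survive mild inhibition. Again, the losses would be mainly among very light infections. A blood meal could also supply rickettsial DNA, but dogs generally carry little in circulation, and this would affect the origin of the DNA rather than its presence in the tick.

The supported conclusion is that 12 of 184 ticks, about 6.5%, contain detectable spotted fever group Rickettsia DNA. The 95% interval is roughly 3–11%, somewhat wider if many ticks came from the same dogs. Two targets, repeat confirmation and clean blanks make contamination unlikely, and the other 172 can be reported as negative at the assay's detection limit. Sequencing the ompA products would be needed to identify the species and distinguish recognised pathogens from endosymbionts, since bands alone establish neither pathogenicity nor transmission.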